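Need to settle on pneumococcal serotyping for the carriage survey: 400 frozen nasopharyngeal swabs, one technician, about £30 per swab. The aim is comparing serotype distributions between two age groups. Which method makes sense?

I'd use culture and latex agglutination, assuming the swabs were stored in STGG at about −80°C. That should fit £12,000, since only positives need typing.

1. Thaw, vortex and plate 50 to 100 µl on blood agar with 5 mg/l gentamicin, then incubate overnight at 37°C in 5% CO2.
2. Confirm pneumococci by optochin, using bile solubility for doubtful isolates.
3. Type and freeze one colony per morphology, sending ambiguous isolates and about 10% of the rest for Quellung.

Sequential multiplex PCR is a good alternative if already established, though it merges some related serotypes. Microarray is better for multiple carriage but probably exceeds your budget.

Mix both age groups within batches, and plan grouped comparisons, such as vaccine versus non-vaccine types, because individual serotype counts will be small.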